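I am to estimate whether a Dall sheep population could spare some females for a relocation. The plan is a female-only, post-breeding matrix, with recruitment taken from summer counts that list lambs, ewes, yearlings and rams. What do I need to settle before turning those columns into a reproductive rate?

I need to know whether the yearling column is believable. In desert bighorn it is often nearly empty, probably because yearlings of both sexes pass for ewes. I can't assume that of Dall sheep, so I'll compare each sex's count with last summer's lambs × 0.5 × plausible survival, allowing for coverage.

A recurring deficit would suggest a diluted ratio, which would undercount lambs if I gave it to adults alone. I would then use R = lambs / (ewes + every yearling), assigning 0.5R daughters to each adult female and 0.5 × 2R to each yearling female. The 2 covers the young males my matrix omits. It balances exactly if the sexes enter equally and my modeled yearling share matches the survey's, so I'll check photographs to see where the males get tallied.

I don't know that this forecasts any better, and I'll need later abundance estimates to judge. The records will decide my starting model: ordinary lambs per ewe for breeders if the yearlings add up, and pooling if they keep coming up short.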